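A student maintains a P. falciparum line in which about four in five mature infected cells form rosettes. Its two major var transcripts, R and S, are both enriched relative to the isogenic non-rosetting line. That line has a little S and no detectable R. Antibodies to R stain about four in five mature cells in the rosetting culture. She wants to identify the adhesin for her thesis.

Does the matching percentage establish R as the adhesin?

No. A passenger displayed beside the adhesin could be equally exclusive and stain equally widely. Co-display is rarely documented, so check it by two-color staining with cross-adsorbed antibodies.

Can she discard S?

No. The true adhesin can be weakly transcribed in non-rosetting parasites.

What should she do?

She should make both NTS-DBLα proteins and their antibodies in parallel, then compare erythrocyte binding, rosette disruption and surface staining with controls. The adhesin should pass all three, whereas failing both functional assays suggests a passenger.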